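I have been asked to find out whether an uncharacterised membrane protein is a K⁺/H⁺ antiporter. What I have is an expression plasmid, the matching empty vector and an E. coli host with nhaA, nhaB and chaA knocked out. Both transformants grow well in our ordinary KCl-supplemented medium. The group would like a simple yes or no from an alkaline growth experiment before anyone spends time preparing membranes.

A yes or no requires conditions where the host fails but a rescued cell can still grow. Our usual 87 mM KCl works against that, because it carries the host through pH 8.0. Going up to pH 8.5 could stop a true positive as well. So I will leave out KCl, use pH 8.0 and wait 24 hours to catch late growth.

My medium will be 10 g tryptone and 5 g yeast extract per litre with 100 mM HEPES–Tris, and no sodium or potassium salts or hydroxides added. Starters will reach OD600 1.0 in its pH 7.0 equivalent, then go in at 1% for incubation at 37 °C.

I still need to borrow a proven K⁺/H⁺ antiporter and a Na⁺(Li⁺)-only one, particularly as this setup is only lightly tested. Everything must grow at pH 7.0, and among the controls only the potassium antiporter should grow at pH 8.0. Failing that, I will find the mildest pH between 7.5 and 8.5 that separates them.

A yes then needs acridine orange dequenching in everted vesicles with sodium-free KCl. A no needs a retest with 87 mM KCl to allow for weak potassium affinity.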